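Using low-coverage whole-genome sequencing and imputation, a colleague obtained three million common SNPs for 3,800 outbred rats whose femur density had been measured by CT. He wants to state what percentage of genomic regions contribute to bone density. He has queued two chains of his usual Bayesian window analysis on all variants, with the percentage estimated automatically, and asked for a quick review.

A hasty report could claim that almost every region affects bone when many are merely fitting noise. Sequence variants vastly outnumber these rats, so both common-variance chains could agree on an inflated percentage. Per-window variances would largely return the starting guess.

He should first estimate the percentage with one common variance on roughly 50,000 evenly spaced variants, then hold that posterior mean fixed for the sequence run. Widely separated pilot starts should converge well below 100%. The approach is unproven on real traits, so he should also confirm that it recovers known percentages simulated on his genotypes.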